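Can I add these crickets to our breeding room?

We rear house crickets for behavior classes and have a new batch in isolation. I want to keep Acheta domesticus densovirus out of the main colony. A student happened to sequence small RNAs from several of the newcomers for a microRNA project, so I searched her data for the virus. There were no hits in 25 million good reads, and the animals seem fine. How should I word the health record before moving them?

Write "undetermined; no viral small RNAs detected," and keep them isolated until you have tested this batch by PCR or RT-PCR.

Your search mostly asks whether the crickets' silencing machinery is processing the virus. A virus can be present without that happening. Mosquito cells can carry a persistent densovirus and give essentially no viral small RNAs, even when another infected stock of the same line gives lots. The evidence is sparse and comes from cell culture, so I can't tell you whether crickets do the same. Still, good microRNA data only vouch for the library, extra reads won't supply RNAs that aren't made, and looking healthy doesn't exclude infection.

Here is how to find out.

1. Sample animals from each of the new containers and extract total RNA and DNA. Results from the supplier's other batches can't stand in for yours.

2. Make random-primed cDNA and amplify two parts of the viral genome, plus a cricket ribosomal protein gene. Include a known positive, a blank and tubes without reverse transcriptase.

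3. Do this with untreated, DNase-treated and RNase-treated portions of the RNA, since densoviral DNA can come along in the prep. If a band withstands DNase and needs reverse transcriptase, you have transcripts. If it withstands RNase, you have DNA, and PCR on your DNA extract can back that up.

4. Should viral reads turn up later, graph them by position and strand, with 18–23 nt and 24–32 nt reads apart. An siRNA-sized peak on both strands (21 nt in mosquitoes) points to processed double-stranded RNA. A patch of mostly antisense piRNAs may reflect a viral fragment in the host genome.

5. Make sure both viral targets give the same answer. An integrated fragment can produce a band, so if you suspect one, use primers outside the piRNA patch.

6. Log the infection result separately from the small RNA result. A confirmed positive wins over your empty search. If the direct test is negative with working controls, record "virus not detected" for the animals sampled.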